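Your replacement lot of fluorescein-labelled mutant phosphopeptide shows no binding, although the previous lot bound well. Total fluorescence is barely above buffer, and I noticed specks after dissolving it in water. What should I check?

Most likely the peptide hasn't dissolved. Specks and very little fluorescence suggest there is too little tracer in solution to measure binding. Residual TFA can also make a water stock acidic, which leaves fluorescein dim and less soluble.

1. Spin the stock and look at it under blue light. A yellow or orange pellet beneath a nearly colourless supernatant points to undissolved peptide. Keep the pellet.
2. Bring a portion of the resuspended stock to pH 7.5 to 8 with HEPES or ammonium bicarbonate and sonicate briefly. If specks remain, dissolve the pellet or fresh powder in a little DMSO, then dilute into buffer with 0.01% Tween 20, keeping final DMSO at 1% or less.
3. Spin again and measure absorbance near 494 nm at pH 8 to 9, using an extinction coefficient of roughly 75,000 per molar per centimetre. Trust this over the weight on the vial.
4. Read both lots at equal concentration on one plate, using free fluorescein if the old lot is gone. If both are dim, check the buffer pH, filters and gain.

Once brightness is restored, repeat the titration. If a fully dissolved sample has little dye absorbance, or is bright but still won't bind, ask for that lot's HPLC and mass spectrum. A missing label or phosphate (80 Da lighter) justifies a replacement.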